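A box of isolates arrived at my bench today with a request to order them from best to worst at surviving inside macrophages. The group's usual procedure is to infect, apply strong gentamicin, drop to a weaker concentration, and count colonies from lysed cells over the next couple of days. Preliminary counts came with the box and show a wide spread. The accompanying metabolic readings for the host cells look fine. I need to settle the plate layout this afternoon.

What could produce that spread? Killing could, but so could departure. Anything that gets out of a macrophage alive meets gentamicin, and I would score it as destroyed by the cell. The metabolic readings don't reassure me, because the healthy majority would mask a few cells dying and ejecting bacteria. My layout has to let me count the leavers.

I'll need one set of wells per isolate to wash and lyse after the strong dose, giving L0, and another set in the weak dose for every harvest. Two hours before harvesting, I'll wash at least twice and replace the medium with some containing no antibiotic. The last wash goes on agar so I know what was already outside. When time is up, I'll remove the full supernatant without rinsing first, concentrate it if needed, and plate it for S. Then I'll lyse that very well and plate it for L.

Is two hours safe? Released bacteria might divide that soon, though it isn't established, and I would mistake their offspring for further release. Optical density is too insensitive to settle it. I'll incubate macrophage-free supernatant from each isolate and plate it every twenty minutes. If numbers increase, I'll pick a shorter gap and make sure I still recover colonies. Leaving the drug off overnight is out of the question.

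I'll sort on retention, L/L0, with columns for release, S/(S+L), and total recovery, (S+L)/L0. Poor retention with little release fits clearance. Poor retention with plenty of release gets marked as undetermined. Even recovery misses whatever left before the medium change, so I'll want several time points before estimating overall loss. I'll also try to book the live-cell microscope to see whether infected cells are just floating off.

Evidence on how much release distorts rankings is limited to a few isolates in culture. If mine all release little, at similar rates throughout, I'll keep the conventional order.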